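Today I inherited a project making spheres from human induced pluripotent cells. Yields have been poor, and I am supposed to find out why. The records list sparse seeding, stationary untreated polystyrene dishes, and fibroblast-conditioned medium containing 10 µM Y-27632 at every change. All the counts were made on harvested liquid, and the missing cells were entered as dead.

Low floating counts can arise when living cells stay on the dish. With this medium and continuous ROCK inhibition, human embryonic stem cells attach to bare polystyrene and self-renew separately, their myosin II-dependent junctions weakened. I cannot assume induced cells do likewise, so I will inspect the bottom on days 2–3 and stain any attached cells for Oct3/4 and Nanog. For spheres, I will try unconditioned medium without inhibitor, at about ten million cells per 10 cm dish, counting both floating and attached cells.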